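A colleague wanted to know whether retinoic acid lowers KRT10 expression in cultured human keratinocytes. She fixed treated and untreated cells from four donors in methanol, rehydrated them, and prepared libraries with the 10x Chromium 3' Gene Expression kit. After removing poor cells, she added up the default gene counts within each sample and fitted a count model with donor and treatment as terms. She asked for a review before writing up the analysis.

These libraries were made with the 3' kit, which captures transcripts by their poly(A) tails. That settles how the counts should be read, and her use of the default gene matrix is right.

Fixed cells on a 10x instrument can bring Flex to mind. In that assay, a gene's count is usually the sum of about three probe pairs, whose yields can differ more than a hundredfold. One pair may supply almost everything, so it is worth inspecting per-probe means before interpreting totals, and perhaps dropping weak probes and averaging the rest. Methanol fixation does not introduce that problem. Her counts come from reverse transcription of captured RNA, and there are no gene-specific probes to inspect, discard or average.

She can finish the analysis in the ordinary way.

1. Confirm that empty droplets, likely doublets and damaged cells were removed, examining total counts, detected genes and mitochondrial fraction in every sample.
2. Keep the raw integer counts, summed across cells for each donor and condition. This gives eight profiles and treats the donors as the biological replicates.
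3. Remove genes with too few counts to test, and estimate normalization factors with edgeR or DESeq2.
4. Plot the samples by their principal components to look for swapped labels or an outlying library.
5. Fit the model with donor and treatment, so that each treated culture is compared with its own control.
6. Report the log fold change for KRT10 with its adjusted p-value, and show the four donor pairs so that readers can judge how consistent the response is.

The result will describe a relative change in KRT10 RNA between conditions, which is what she set out to measure. The gene counts need no further adjustment.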